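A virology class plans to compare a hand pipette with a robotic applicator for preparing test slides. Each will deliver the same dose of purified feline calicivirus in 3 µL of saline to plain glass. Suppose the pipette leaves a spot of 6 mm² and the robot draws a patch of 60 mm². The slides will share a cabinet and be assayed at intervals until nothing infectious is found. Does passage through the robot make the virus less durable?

A quick reading would blame the robot for a loss that the size of its patch is enough to produce.

**1. What should the class expect if the robot does no damage?**

Its slides will still turn negative about five times sooner. For this virus in saline on plain glass, infectious units per wetted area determine how long it remains detectable, and the robot distributes the dose over ten times the area.

**2. How can they make the comparison fair?**

They should photograph each deposit beside a ruler and calculate density as concentration × volume / wetted area. With 6 × 10⁴ units per slide, the spot holds 10⁴ units/mm² and the patch holds 10³. They can either program a 6 mm² patch or load the robot with a suspension ten times as concentrated.

**3. Would that larger dose give the robot an unfair advantage?**

It would not, since unequal doses at the same density last about equally long here. The class should bring both deposits to 10⁴ units/mm² and investigate the robot only if a difference remains.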